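When does a label stop identifying its target? Proteins are often assigned to enhancers if they purify better with the histone mark H3K4me1 than with H3K4me3. Regions around repressed promoters carry a little of both, however, so some Polycomb proteins bound there are wrongly assigned to enhancers.

In mice, the driver Slc6a4-Cre is used to destroy thalamic neurons. At birth it also weakly marks deep cortical neurons, which are depleted as well, probably by direct killing. The mechanisms differ, but both selection rules admit something their users never intended.

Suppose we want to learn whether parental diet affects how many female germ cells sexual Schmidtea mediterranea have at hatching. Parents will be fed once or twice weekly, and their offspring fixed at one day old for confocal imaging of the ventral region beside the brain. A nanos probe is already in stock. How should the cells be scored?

The job requires turning a stain into an identity. Any other population that takes the stain enlarges the count and contributes its own response to treatment. Here nanos corresponds to the histone mark or driver, and neighboring cells to the repressed promoters or cortex. A dietary effect on those neighbors could pass for a germline effect.

Normally about 60% of these anteroventral nanos-positive cells lack piwi-1 and are probably somatic. Using nanos alone inflates female counts roughly 2.5-fold, while sparing male counts. Diet might shift that fraction, so score both groups directly.

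1. Label nanos and piwi-1 in separate channels, with DAPI. Do not substitute klf4l, which marks only about 56% of the female cells.
2. Confirm that piwi-1 is clear in neoblasts at the scoring depth and in nearly all dorsolateral nanos-positive cells.
3. Examine individual sections, excluding the eyes, for nuclei surrounded by both signals.
4. Report double-positive cells per animal, listing nanos-only cells separately.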